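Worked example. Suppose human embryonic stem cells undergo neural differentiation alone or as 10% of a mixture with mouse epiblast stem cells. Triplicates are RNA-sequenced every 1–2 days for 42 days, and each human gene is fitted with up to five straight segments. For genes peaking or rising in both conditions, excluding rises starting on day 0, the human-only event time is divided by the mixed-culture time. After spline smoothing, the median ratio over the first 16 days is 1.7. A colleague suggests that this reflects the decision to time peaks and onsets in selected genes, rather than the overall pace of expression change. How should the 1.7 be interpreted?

Let's turn the ratio into days. At 1.7, an event on day 8 in human-only culture falls near day 4.7 in the mixture, and one on day 16 falls near day 9.4. Those gaps are roughly three to seven days, against a breakpoint uncertainty of perhaps one day. Ratios from the first two or three days are coarse, but later ones are well resolved. Five segments also leave enough room for a baseline, rise, fall and plateau.

Now we take the colleague's concern. We time only genes with matching events, so could they be unrepresentative? If the program runs faster by some factor, its onsets, peaks and halfway points all move by that factor, and the choice of landmark hardly matters. Landmarks also have an advantage over slopes, because doubling a gene's amplitude doubles its slope without moving its peak. To get 1.7 from an unchanged overall pace, we would need about half or more of the shared events to arrive at least 40% sooner while the remaining changing genes kept their schedule. That is possible, but these genes were selected for shape, without requiring earlier timing, and differentiation moves genes in coordinated waves.

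We should also ask what the exclusions remove. Rises starting on day 0 give zero or undefined ratios. Dropping those whose mixed-culture onset has been pushed back to zero would, if anything, discard the strongest acceleration. Events too late to appear in the slower culture are lost too, but a day 16 event slowed 1.7-fold still arrives near day 27, well within our 42 days.

We can therefore read 1.7 as a reasonable estimate of how much faster the shared human differentiation program proceeds over the first 16 days, with milestones reached in about 60% of the usual time. Matching time points by whole-profile similarity would probably give a comparable factor. We should not extend it to every gene or to all 42 days.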